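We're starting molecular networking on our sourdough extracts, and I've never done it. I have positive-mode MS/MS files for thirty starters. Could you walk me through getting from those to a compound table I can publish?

I'd use feature-based molecular networking, assuming your files are data-dependent.

1. Convert to centroided mzML with MSConvert.
2. Detect and align features in MZmine, starting at 10 ppm and 0.1 minutes for high-resolution data. Group isotopes and adducts, and drop features below three times your blank.
3. Upload the exported MGF, feature table and metadata to GNPS2. Start with 0.02 Da tolerances, cosine 0.7 and six matched peaks.
4. Explore in Cytoscape, check library hits using mirror plots, and try SIRIUS for unknowns. Isomers can score well, so check that diagnostic fragments match, such as the acyl ion of a phenolic amide.
5. Confirm key compounds with standards.
6. Tabulate m/z, retention time, adduct, formula, mass error, fragments, abundance and MSI confidence level. Library matches are Level 2, and network inferences usually Level 3.

Deposit the data in MassIVE and report your settings. If possible, run unfermented flour to distinguish fermentation products.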